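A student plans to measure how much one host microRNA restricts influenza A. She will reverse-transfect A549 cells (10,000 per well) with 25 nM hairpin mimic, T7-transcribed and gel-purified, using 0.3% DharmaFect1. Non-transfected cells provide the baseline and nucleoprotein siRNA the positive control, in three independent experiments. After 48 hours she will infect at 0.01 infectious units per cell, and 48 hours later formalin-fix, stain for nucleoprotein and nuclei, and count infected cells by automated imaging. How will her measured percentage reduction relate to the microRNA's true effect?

The mimic is made by T7 polymerase, so it carries a 5′ triphosphate, which gel purification does not remove. A triphosphate on a base-paired RNA end is the ligand for RIG-I, and A549 cells respond to it by making interferon.

That matters here. A transfected dose of 25 nM is ample for stimulation, and 48 hours gives the cells time to establish an antiviral state. Infection at 0.01 units per cell then depends on several rounds of spread, so the inhibition compounds. The non-transfected baseline receives none of this stimulus, and the nucleoprotein siRNA only confirms that delivery and detection work.

Her percentage reduction will therefore probably overstate the microRNA's true effect, and could be large even if the microRNA does nothing. Three repeats would reproduce the same bias.

She should use a chemically synthesised mimic, or remove the triphosphate with phosphatase, and compare it with a seed-mutant hairpin prepared and transfected identically. After confirming that interferon-stimulated genes such as IFIT1 stay near baseline, she can attribute the difference to the microRNA.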